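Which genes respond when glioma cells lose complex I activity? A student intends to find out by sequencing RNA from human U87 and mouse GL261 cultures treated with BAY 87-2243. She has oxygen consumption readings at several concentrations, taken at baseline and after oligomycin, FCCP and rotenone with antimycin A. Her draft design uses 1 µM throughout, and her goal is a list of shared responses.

Shared responses require comparable blockade. Baseline respiration follows demand, whereas the FCCP reading F equals respiratory capacity plus background B, measured after rotenone/antimycin. Surviving capacity is therefore

R = (F − B)treated / (F − B)vehicle.

She should sequence each line at its lowest dose giving R near zero. Limited evidence suggests mouse cells can need about twentyfold more, so equal doses could hide shared responses.

Complex I knockouts lack the target, so any growth inhibition in them is off-target. Each dose, however high, must spare isogenic knockouts over 72 hours with pyruvate and uridine.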